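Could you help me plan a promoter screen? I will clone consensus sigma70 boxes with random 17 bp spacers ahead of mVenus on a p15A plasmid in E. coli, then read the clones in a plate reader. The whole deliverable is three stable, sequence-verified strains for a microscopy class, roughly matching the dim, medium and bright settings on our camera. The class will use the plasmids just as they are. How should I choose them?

Pick colonies in the ordinary way, measure them, and keep the three that best suit the camera.

Libraries of this design do give a biased sample. Most clones carry the extended −10 motif, with enrichment among bright and dim ones alike. That matters when someone uses the clones to infer which motifs make a strong promoter, or how strong a promoter can be. They would need promoterless and suboptimal-spacer libraries for comparison. You need only three working strains, and you will measure each directly in the construct the class will use. Variants missing from the plate cannot change those measurements, whatever the reason for their absence.

1. Assemble the library, transform, and plate on selective medium. Plate the whole transformation, since yield may be modest.
2. Look at the plates under blue light and pick colonies across the visible range of brightness.
3. Grow them under the conditions planned for the class, beside a nonfluorescent strain and a medium blank.
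4. Subtract the blank, divide fluorescence by optical density, and subtract the corresponding value for the nonfluorescent strain.
5. Shortlist candidates at each level and view them on the teaching microscope at the intended settings.
6. Restreak the candidates to single colonies and sequence the promoter and reporter. Discard mixed clones and any with unintended changes.
7. Regrow independent cultures for as long as class preparation will require, and confirm that brightness and sequence hold.
8. Freeze glycerol stocks of the best clone at each level, and start each class from those stocks.

Describe each strain by its sequence and its measured brightness. You are making no claim about motif frequencies or the highest possible expression, so go ahead with the single library and skip the control libraries.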